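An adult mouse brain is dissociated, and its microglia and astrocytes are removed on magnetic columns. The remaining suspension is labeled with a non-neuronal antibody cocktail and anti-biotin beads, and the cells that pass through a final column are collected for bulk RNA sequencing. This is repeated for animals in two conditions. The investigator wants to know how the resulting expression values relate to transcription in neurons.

These data arise from the pooled RNA of all cells the magnet fails to hold. Suppose a cell type contributes N cells, each containing r units of RNA and escaping with probability p. Its share of the collected RNA is w = Npr / Σ(Npr), and a gene's measured level is Σ(wx), where x is its level in each type.

It follows that changing w changes apparent expression even when neurons are unaltered. The cocktail can achieve 90% purity or more, but p sometimes stays high for endothelium or oligodendrocytes. Laboratories differ, so first measure Cldn5 and Olig2 relative to Map2.

To lower endothelial p when needed, supply about 10 µL of CD31 MicroBeads with the anti-biotin beads. To lower oligodendrocyte N, try anti-O4 depletion beforehand. The CD31 benefit is poorly quantified, so divide a suspension and calculate D = Ct(Cldn5) − Ct(Map2) with and without those beads. A rise of k cycles means roughly 2^k-fold less relative endothelial signal.

Finally, total RNA is Σ(Npr), and recovery varies more than tenfold between protocols. Measure it, and below about 100 ng use a single low-input method for everything compared.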